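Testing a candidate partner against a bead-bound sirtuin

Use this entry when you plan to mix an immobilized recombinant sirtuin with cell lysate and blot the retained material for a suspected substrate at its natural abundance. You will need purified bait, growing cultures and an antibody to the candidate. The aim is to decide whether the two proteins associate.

Each band reflects the prey's condition at harvest. SIRT7 retains little endogenous Osterix from untreated MC3T3-E1 cells, yet retains it after they receive nicotinamide, a sirtuin inhibitor.

1. For that combination, pretreat the living cultures, or you may miss the interaction.
2. For others, prepare nicotinamide and vehicle cultures, since the benefit isn't established there.
3. Use equal lysate amounts, subtract tag-only background and divide by each input, so recoveries are comparable.
4. Keep both arms despite successful transfection pilots, because Osterix overexpressed in HEK293T binds strongly untreated.
5. Read both arms before rejecting a candidate.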